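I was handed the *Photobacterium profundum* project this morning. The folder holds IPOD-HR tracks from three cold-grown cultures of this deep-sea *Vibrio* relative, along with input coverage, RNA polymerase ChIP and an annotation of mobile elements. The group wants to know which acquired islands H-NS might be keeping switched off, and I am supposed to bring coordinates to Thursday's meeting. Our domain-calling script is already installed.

I need to allow for bound DNA being lost from the interphase. In *V. cholerae*, AT-rich acquired stretches overlapping H-NS often sit below zero, and the positive stretches are more GC-rich and metabolic. Searching only upward could miss my islands entirely. I will run the script twice, the second time with negated scores and recalculated percentiles, and save separate sets. Then I will discard troughs that are absent before polymerase subtraction, since busy genes can acquire those artificially. Quiet, reproducible survivors will be my leading H-NS candidates, pending binding or deletion data.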